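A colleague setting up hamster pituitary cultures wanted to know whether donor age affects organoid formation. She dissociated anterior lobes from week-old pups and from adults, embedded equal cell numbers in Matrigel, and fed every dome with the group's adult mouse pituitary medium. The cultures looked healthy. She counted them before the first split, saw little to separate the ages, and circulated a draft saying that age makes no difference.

That conclusion is premature. Factor-rich adult medium suppresses organoid formation by neonatal mouse cells, pulling the ages together, and it may do so in hamsters. She should divide fresh preparations of both ages between her present medium and its base with only RSPO1, EGF, p38 inhibitor and cholera toxin added, then compare ages chiefly in the latter. The recipe needs validating in hamsters, so she should confirm that pup counts climb while adult counts stay steady. Otherwise, she should omit factors individually to find a suitable combination.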